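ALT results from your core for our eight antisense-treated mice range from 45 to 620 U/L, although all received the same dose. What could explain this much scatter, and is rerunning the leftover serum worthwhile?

My best bet is real variation between mice. Hepatotoxic antisense oligos, particularly high-affinity gapmers, often have steep dose responses, so near the threshold, modest differences in liver exposure can produce a tenfold spread in ALT. Analyzer imprecision is usually only a few percent.

I'd consider these causes, in order:

- The mice differ in susceptibility or onset of injury. High ALT should then track with liver weight, weight loss and histology. A lower dose or another sequence is the usual fix.
- Delivery was uneven. Subcutaneous doses can leak and IP doses can enter the gut, so your lowest values may come from underdosed mice. Poor liver knockdown in those animals would support this. Dose by current weight and record any leakage.
- Collection differed. Hemolysis and muscle injury from handling or cardiac puncture raise AST more than ALT, and would rarely explain 620. Standardize the bleeding method and time since dosing, and separate serum within an hour.
- A sample had a clot, short volume or dilution error, which the run records or a repeat should reveal.

One rerun is worthwhile if a sample was flagged or manually diluted. Otherwise, I'd expect the same numbers, and would spend the serum on AST, CK and, if available, GLDH. Raised GLDH supports liver injury, while high CK with AST above ALT points toward muscle. If volume allows, repeat ALT on the two highest, the two lowest and a control, remembering that storage and thawing can lower activity.

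The quickest check is to line up each mouse's ALT against cage, bleed order and knockdown. Tight vehicle controls argue strongly for a treatment effect. If it remains unclear, get blinded H&E on all eight livers and measure tissue oligo levels.

Next time, include baseline and weekly bleeds, a half-dose group and a chemistry-matched control oligo. Plot individual values on a log scale and keep the high responders in, since they may be your safety signal.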